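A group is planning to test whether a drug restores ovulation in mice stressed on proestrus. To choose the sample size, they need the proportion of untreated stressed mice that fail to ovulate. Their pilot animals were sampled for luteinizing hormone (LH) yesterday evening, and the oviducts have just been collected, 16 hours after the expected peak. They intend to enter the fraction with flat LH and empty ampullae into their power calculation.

Start from the fact that oocytes enter the ampulla, linger, and move toward the uterus. At collection, N mice therefore comprise A with ampullary oocytes, D with oocytes only further down, and Z with none anywhere, so N = A + D + Z.

Empty ampullae occur in the fraction (D + Z)/N, but the fraction without detectable ovulation is Z/N. The shortcut overstates failure by D/N, exaggerating the room for rescue and risking an underpowered experiment. Requiring flat evening LH does not remove D, because early ovulators can show that too.

Separating D from Z requires looking where they differ. First confirm that controls have ampullary oocytes. Then, for every unswollen or empty ampulla, tease open the whole oviduct in buffered saline, recording oocyte number and position. Assign a mouse to Z only after both tubes are completely searched and empty, and list damaged, unresolved cases separately.

Use Z/N in the power calculation, remembering that it may include delayed ovulation. D suggests early ovulation, and its frequency is too variable and poorly established for a borrowed correction factor to replace your own count.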